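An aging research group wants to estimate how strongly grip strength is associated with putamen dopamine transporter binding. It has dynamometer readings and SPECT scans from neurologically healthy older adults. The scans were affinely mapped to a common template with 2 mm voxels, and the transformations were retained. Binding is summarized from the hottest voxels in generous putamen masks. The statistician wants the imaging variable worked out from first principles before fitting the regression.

Let H denote intracranial volume. Fitting a head to the template multiplies all its volumes by DET, which is proportional to 1/H. Native striatal volume is approximately proportional to H^0.4, and hence to DET^−0.4. After registration, it is proportional to DET × DET^−0.4 = DET^0.6.

A constant voxel count thus takes a smaller, hotter fraction from small-headed people. Since they also tend to have smaller bodies and weaker grips, their inflated binding could mask a positive association or produce a negative one.

Holding the fraction steady requires the count to grow with registered volume. Starting from 10 mL gives **N = round(1250 × DET^0.6)** per side.

Obtain DET as |det(A[:3,:3])|, where A runs from native to template millimeters, and verify that smaller heads yield larger values. Using masks well above N in size, calculate (mean of the N hottest voxels / reference uptake) − 1 for the regression.

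The exponent is approximate for the putamen. Plot binding against DET before and after scaling to see how much dependence remains before interpreting the grip coefficient.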